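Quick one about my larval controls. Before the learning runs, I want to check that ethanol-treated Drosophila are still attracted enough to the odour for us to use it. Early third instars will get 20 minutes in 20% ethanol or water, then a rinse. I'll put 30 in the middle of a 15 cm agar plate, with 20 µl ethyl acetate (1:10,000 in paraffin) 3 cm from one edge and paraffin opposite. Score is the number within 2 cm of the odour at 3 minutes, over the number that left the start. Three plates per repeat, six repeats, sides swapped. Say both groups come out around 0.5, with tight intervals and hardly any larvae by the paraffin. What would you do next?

Let's follow the larvae from bath to score. They leave the bath carrying ethanol, and the rinse removes the surface film that could compete as an odour. Thirty go onto the plate, where each can stay put, wander, reach the paraffin or reach the odour. Those staying put drop out of our denominator, so sedation could hide behind a good score. That would take many non-starters, which our raw counts will show at a glance.

The movers then meet ethyl acetate spreading from the paraffin, the same for both groups. Our target covers about 7% of the plate, so finding half of them there, with hardly any opposite, means real attraction.

Finally we count, discarding arrival times. Could treated larvae be slower and catch up? The zone's edge is only 2.5 cm away, roughly a minute's crawl or less, so a modest delay could hide. But a defect large enough to make the odour unusable would lower the three-minute score, and we only need attraction under this readout.

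So we go ahead with the learning runs, keeping this dilution, geometry and timing. Both groups start from a matched baseline near 0.5, with plenty of room for learning to shift it.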